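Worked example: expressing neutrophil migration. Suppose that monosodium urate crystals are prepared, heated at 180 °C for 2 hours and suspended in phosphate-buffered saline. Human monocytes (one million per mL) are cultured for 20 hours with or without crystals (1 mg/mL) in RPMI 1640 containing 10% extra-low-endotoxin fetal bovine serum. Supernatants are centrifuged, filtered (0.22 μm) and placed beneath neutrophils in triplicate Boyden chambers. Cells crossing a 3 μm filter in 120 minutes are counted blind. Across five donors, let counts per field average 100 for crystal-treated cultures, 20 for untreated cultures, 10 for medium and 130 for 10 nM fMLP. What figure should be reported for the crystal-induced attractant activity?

The detail to notice is the heating step. Monocytes release neutrophil attractants such as IL-8 in response to very little endotoxin, and any carried on the crystals would reach only the treated cultures. For that to explain the result, however, a stimulating amount would have to survive 2 hours at 180 °C. Such dry heat destroys most endotoxin, and chemically prepared crystals should carry little to begin with. The serum is extra-low in endotoxin and is shared by both cultures, so its contribution is already included in the untreated count. The response can reasonably be attributed to the crystals.

The appropriate baseline is the untreated monocyte supernatant, because it accounts for both random neutrophil movement and whatever attractant the monocytes release on their own.

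The crystal-induced migration is therefore 100 − 20 = 80 cells per field.

To put this on the scale of the positive control, subtract the medium background from the fMLP count, which gives 130 − 10 = 120 cells per field. The crystal-induced activity is then 80/120, or about 67% of the net fMLP response.

Subtracting only the medium count would give 90/120, or 75%. That describes the total activity in the treated supernatant, including roughly 8 percentage points that are present without crystals.

In practice, average the triplicate chambers and calculate the difference for each donor, then give the mean and spread with n = 5, since the donors are the independent replicates. The spread cannot be calculated from the averages given here.

**Report a net crystal-induced migration of 80 cells per field, equivalent to about 67% of the net response to 10 nM fMLP.**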